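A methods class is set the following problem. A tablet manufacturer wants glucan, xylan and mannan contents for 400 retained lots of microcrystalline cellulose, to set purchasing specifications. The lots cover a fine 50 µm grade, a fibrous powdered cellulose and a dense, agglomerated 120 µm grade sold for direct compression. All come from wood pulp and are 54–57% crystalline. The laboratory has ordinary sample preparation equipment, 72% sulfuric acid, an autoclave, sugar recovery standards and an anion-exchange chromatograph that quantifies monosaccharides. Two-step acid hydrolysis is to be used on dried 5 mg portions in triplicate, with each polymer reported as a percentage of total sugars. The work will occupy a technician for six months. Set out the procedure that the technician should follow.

The standard hydrolysis seems the natural choice, but these numbers will become specifications, so I need a difference between grades to mean a difference in composition. What else could make one grade look richer in xylan and mannan?

Sugar destruction could distort the ratios, but the recovery standards largely correct that. Moisture disappears with drying and normalization. Five milligrams holds thousands of particles even at 120 µm, so sampling is unlikely to dominate. Crystallinity is almost constant and should not separate the grades.

Equal crystallinity does not mean equal access for acid, though. A dense agglomerate in viscous 72% acid could swell at its surface and keep an undissolved core. Cellulose that escapes this first step will mostly survive the dilute second step, whereas hemicelluloses hydrolyse much more readily. The missing glucose would inflate xylan and mannan in that grade. Triplicates could agree, soluble standards would recover normally, and the percentages would still total one hundred. I cannot say this will happen, but the proposed reporting would hide it.

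I would therefore have the technician spend the first week on a few lots of each grade, hydrolysed both as received and finely ground, comparing sugar recovered per weighed dry mass as well as composition. If grinding raises glucose yield and lowers the apparent hemicellulose share, access was limiting, and all lots should be ground to the point where yield levels off near complete recovery. If both forms already give matching, nearly complete recovery, grinding can be omitted.

With that preparation settled, the technician should weigh dried 5 mg portions in triplicate, work in 50 µL of 72% acid, and hold them at 30 °C for an hour with stirring. Adding 1.4 mL of water gives about 4% acid for an hour at 121 °C, alongside the recovery standards. After dilution and chromatography, the sugars are corrected for losses, multiplied by 0.90 for hexoses or 0.88 for xylose, and expressed as percentages. I would trust specifications built that way.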